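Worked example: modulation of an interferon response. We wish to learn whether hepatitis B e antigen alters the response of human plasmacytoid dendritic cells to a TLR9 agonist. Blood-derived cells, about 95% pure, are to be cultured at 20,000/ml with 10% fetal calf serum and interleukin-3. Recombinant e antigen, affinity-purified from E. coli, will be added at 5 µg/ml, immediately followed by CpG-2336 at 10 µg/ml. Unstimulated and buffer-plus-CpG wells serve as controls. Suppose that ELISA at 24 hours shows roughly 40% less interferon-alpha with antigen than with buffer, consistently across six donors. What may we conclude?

Because the antigen comes from E. coli, my first thought is endotoxin, which the buffer control would not contain. Human plasmacytoid dendritic cells have little or no functional TLR4, though, so suppression would have to come mainly through contaminating cells. At 95% purity, these number only 1,000 per millilitre, and just some will be monocytes. They would need to release enough interleukin-10 or TNF to remove 40% of a strongly driven response. That is possible in dense mononuclear cultures, but unlikely at this dilution.

Could the protein instead sequester the CpG? I estimate roughly 0.3 µM antigen against 1.5 µM oligonucleotide, and e antigen lacks the arginine-rich, nucleic-acid-binding tail of core protein. Substantial sequestration therefore also seems unlikely.

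I would conclude that this e antigen preparation, at 5 µg/ml, reduces CpG-induced interferon-alpha output by about 40%, most likely through an action of the antigen on the plasmacytoid cells themselves. An endotoxin measurement and antigen-depleted preparation would strengthen that attribution. The ELISA does not identify the mechanism, separate reduced secretion from reduced survival, or establish that native antigen does the same in patients.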